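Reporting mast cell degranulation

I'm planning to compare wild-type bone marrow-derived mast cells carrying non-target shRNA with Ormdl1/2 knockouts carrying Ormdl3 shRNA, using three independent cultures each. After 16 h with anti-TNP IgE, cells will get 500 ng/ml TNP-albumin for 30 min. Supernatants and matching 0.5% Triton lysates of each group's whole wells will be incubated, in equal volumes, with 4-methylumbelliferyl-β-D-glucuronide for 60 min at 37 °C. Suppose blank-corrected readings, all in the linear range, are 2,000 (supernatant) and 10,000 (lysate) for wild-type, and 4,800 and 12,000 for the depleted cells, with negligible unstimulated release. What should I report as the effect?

Supernatant activity depends both on the fraction of granule contents released and on how much β-glucuronidase the well contained. More cells, or more enzyme per cell, could therefore imitate greater degranulation. The matching whole-well lysates measure this directly: the depleted cultures contain 12,000 units against 10,000, or 1.2 times as much. Explaining the entire supernatant difference would require 2.4 times as much, so enzyme content accounts for only a small part, and dividing by each group's own total removes it.

Because the lysates represent whole wells, they already include the released enzyme, and the supernatant should not be added to the denominator again. With equivalent volumes, linear readings and negligible unstimulated release, wild-type release is 2,000/10,000, or 20%, and depleted-cell release is 4,800/12,000, or 40%. The low unstimulated signal also argues against leaky cells as the source of the difference.

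The effect to report is a twofold increase in antigen-induced β-glucuronidase release, from 20% to 40% of total content, or 20 percentage points, in Ormdl1/2 knockout cells carrying Ormdl3 shRNA relative to wild-type cells carrying non-target shRNA. This supports enhanced degranulation at 500 ng/ml antigen over 30 minutes and applies to the combined depletion of the three proteins. The percentages should be calculated for each culture and shown with their spread. The raw 2.4-fold supernatant ratio would overstate the effect.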